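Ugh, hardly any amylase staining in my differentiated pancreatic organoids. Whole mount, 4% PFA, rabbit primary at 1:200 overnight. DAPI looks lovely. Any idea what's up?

My best bet is poor antibody penetration, since DAPI gets in where IgG can't.

1. Improve access by removing Matrigel with cold recovery solution, permeabilizing in 0.5% Triton for 1 to 2 hours, and giving the primary 48 to 72 hours at 4°C, rocking. Leave the secondary overnight.
2. The cells may make little amylase, which is common in organoids. Check Amy2 and Cpa1 by qPCR against undifferentiated cultures, and revisit induction if they've barely risen.
3. The epitope may be masked or the antibody poor. Limit fixation to 30 to 60 minutes, and try citrate retrieval before switching antibodies.

The quickest discriminator is staining organoid sections beside adult pancreas, with a secondary-only control. Bright organoid sections implicate penetration, signal only in pancreas suggests weak differentiation, and blank pancreas implicates the antibodies or protocol.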